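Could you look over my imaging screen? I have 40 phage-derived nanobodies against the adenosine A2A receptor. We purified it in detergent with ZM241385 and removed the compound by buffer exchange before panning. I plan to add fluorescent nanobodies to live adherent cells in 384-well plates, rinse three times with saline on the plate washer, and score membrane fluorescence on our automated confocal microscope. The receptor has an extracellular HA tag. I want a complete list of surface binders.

Add wells containing ZM241385 itself for every clone, and keep it in their rinses and imaging medium. Panning on nominally empty receptor can recover nanobodies that need a drug in the pocket to bind cells. Your present layout would leave those wells dark, and plain saline rinses could strip away binding even after a correct incubation.

Run vehicle alongside, plus an agonist such as NECA and two antagonists of differing size and substitution. Include anything added during expression too. The purification compound is the best guess, but a clone may prefer a drug it never encountered.

Pretreat for 30 minutes at 4°C with 10 µM compound, then double the volume with nanobody to give 250 nM for one hour. Rinse and image in the matching compound at 5 µM. By L/(L + Kd), that gives about 99% occupancy for a Kd of 50 nM, so weaker compounds need more.

Measure membrane signal in HA-positive cells against receptor-negative wells given the same compound, starting with a fivefold cutoff. Confirm drug-dependent hits by titration with and without drug. Leave consistently dark clones unassigned until you have imaged permeabilized cells.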